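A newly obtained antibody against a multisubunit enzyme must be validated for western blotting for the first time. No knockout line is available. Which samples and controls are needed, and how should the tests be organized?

Use knockdown as the main specificity test, supported by a positive control. First titrate the antibody, around 1:500 to 1:5,000, on 10 to 30 µg of expressing lysate. Then run these together:

- Include two independent siRNAs against the target subunit and a nontargeting control, harvested at 72 hours.
- Add tagged or recombinant target subunit, plus purified enzyme if available.
- Compare high- and low-expressing cells.
- Include a secondary-only strip and total protein staining.

Expect a band of the right size that falls with both siRNAs, and confirm knockdown by qPCR. Subunits often destabilize one another, so band loss alone cannot identify the subunit, whereas recognition of the individually expressed protein can. If lysate reacts but the lone subunit doesn't, test any similarly sized partners alone and mixed with it, since comigrating subunits might reassociate on the membrane to form the epitope. If knockdown is impractical, compare with an antibody against a different epitope.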